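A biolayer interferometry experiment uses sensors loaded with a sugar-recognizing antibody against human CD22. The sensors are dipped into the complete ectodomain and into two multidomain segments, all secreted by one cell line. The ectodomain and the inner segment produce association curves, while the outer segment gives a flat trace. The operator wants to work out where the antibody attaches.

A response requires an epitope that is present, suitably glycosylated and accessible. Trimming a protein might change the last two conditions, even within one host. A flat trace therefore cannot prove absence, so run every single domain, including those from the outer segment.

By the same reasoning, a response establishes binding only to that construct. Remove each N-linked site from responding domains, complex-type sites included, and divide each mutant's area under the response-versus-concentration curve by the wild-type area. Confirm decreases with single knockouts, combined knockouts and a region deletion in the complete ectodomain.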